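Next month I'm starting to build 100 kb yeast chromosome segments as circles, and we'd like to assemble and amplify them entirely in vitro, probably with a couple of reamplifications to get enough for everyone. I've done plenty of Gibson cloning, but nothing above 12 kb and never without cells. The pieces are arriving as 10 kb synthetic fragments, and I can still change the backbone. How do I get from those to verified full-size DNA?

I'd use one-pot assembly followed by replication cycle reaction (RCR), the reconstituted E. coli oriC system, which amplifies circles as circles. It was commercialized by OriCiro, but check availability and size limits now, since 100 kb is demanding.

Give the backbone oriC, flanking ter sites to limit concatemers when Tus is present, and a unique NotI site. Add a BAC replicon, CEN/ARS and markers for rescue. Design unique 40 to 60 bp overlaps outside repeats, and order sequence-verified clonal fragments.

Assemble equimolar fragments, preferably by the RecA-based method developed for RCR, and amplify about 1 µL in 10 µL at 30 °C for 6 to 16 hours. If all eleven pieces won't join, build two or three excisable subassemblies first. Use wide-bore tips, never vortex, and store at 4 °C.

Small oriC circles outgrow the full-size product, so make everyone's DNA in parallel reactions from one verified first-round stock, rather than reamplifying serially. If they appear, dilute the assembly to near single molecules and screen several reactions.

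Verify each batch by pulsed-field gel after NotI cutting, a diagnostic digest and nanopore sequencing, looking for even coverage and reads spanning the circle. Junction PCR alone misses mixtures.

If a segment keeps failing, assemble it in yeast and recover it in E. coli as a BAC.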